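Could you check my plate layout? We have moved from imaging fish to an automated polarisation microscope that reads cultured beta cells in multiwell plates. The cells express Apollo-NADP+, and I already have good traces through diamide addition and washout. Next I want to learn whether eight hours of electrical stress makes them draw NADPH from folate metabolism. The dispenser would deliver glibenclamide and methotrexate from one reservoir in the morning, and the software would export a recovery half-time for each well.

A quick run could wrongly dismiss folate cycling. Prolonged methotrexate may block NAD kinase, preventing the NADP+ build-up that you need to see. Use two reservoirs: dispense glibenclamide at hour zero, add methotrexate or vehicle at hour seven, and image at hour eight. Keep some co-treated wells for comparison. Export final washout anisotropy minus baseline, because late inhibition should lower the plateau while leaving half-time similar. The kinase explanation is inferred, so measure NADP pools before claiming it, and pilot the timing in your cell line.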